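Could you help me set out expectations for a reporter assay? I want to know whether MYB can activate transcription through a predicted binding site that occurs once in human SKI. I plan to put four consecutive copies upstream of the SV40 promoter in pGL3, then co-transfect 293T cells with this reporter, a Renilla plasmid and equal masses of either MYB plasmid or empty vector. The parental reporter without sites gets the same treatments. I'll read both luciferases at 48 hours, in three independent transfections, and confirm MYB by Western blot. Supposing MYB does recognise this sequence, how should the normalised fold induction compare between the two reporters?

Dividing firefly by Renilla corrects for transfection efficiency, and dividing the MYB ratio by the empty-vector ratio gives each reporter's fold induction. General effects of MYB on the SV40 promoter, backbone or Renilla should appear in both reporters, while binding to the insert adds activation to only one.

Could four copies respond where one would not? They may well amplify a weak response, which would matter if you were estimating how strongly endogenous SKI is regulated. Here you are asking whether MYB can activate through this sequence, and the repeats simply make that easier to detect.

With MYB expression confirmed, expect the four-site reporter to show consistently greater normalised induction across your three transfections. As a rough guide, it might rise two- to severalfold, since the SV40 promoter is already active, while the parental reporter should stay near one or shift modestly. That excess over the parental reporter is the activation attributable to the inserted sites.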